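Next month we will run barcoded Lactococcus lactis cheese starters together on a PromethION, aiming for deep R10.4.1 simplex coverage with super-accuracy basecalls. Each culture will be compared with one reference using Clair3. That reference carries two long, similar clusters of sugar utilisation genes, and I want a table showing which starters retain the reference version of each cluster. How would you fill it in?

Require positive read evidence for every "reference version" entry. Clair3 and most other callers miss real SNPs in a long, variant-dense repeat pair in E. coli ATCC 25922, even with data of this quality. How often other repeats suffer is unknown, but your table depends directly on two of them, so check both in each starter.

Mark the clusters' boundaries and the unique sequence on either side. For each barcode, compare base counts across the clusters with nearby single-copy DNA, noting any excess of mixed positions. Then make the decisive count, restricted to primary alignments that stretch well into a unique flank. Those reads can be assigned to one cluster, whereas a large total yield cannot establish their origin.

Enter "reference version" when plentiful anchored reads cover the whole cluster and agree with it as uniformly as single-copy reads do. When they carry other alleles, stay mixed or are too sparse, first try Medaka with your basecaller's model, as it recovers the E. coli variants. Alternatively, assemble through the cluster and both flanks. Leave that cell as "unresolved" until you have settled the sequence.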